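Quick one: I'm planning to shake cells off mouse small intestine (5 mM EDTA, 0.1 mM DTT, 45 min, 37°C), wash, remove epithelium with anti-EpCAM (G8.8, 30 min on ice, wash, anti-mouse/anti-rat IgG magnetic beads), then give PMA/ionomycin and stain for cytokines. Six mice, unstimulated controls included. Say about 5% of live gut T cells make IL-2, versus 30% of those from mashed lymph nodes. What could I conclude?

An EDTA shake releases mainly intraepithelial lymphocytes and leaves most lamina propria cells behind. Your gut T cells will therefore be largely γδ and CD8αα cells, which are poor IL-2 producers, whereas node T cells are conventional and often more than half CD4. As a rough illustration, if 15% of the gut cells responded at the node rate and the rest at 1%, you would get about 5%. Composition alone could produce your whole gap.

EDTA carryover deserves a check, because ionomycin needs external calcium and RPMI has only about 0.4 mM. However, two washes of roughly fiftyfold each take 5 mM down to 2 µM, which is negligible.

The beads have less margin. A small intestine can shed roughly 50 to 100 million epithelial cells alongside a few million lymphocytes, so reagents dosed for ten million cells would run out. Even 90% removal leaves epithelial cells at least as numerous as T cells, and they will be dying during stimulation. Dose by total cell count and check purity and T cell recovery.

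The gut cells also spend 45 warm minutes among damaged cells releasing NAD and ATP, which can injure resident T cells through P2X7. Unstimulated controls cannot reveal that lost responsiveness. To explain the entire difference, though, handling would have to silence about five of every six responders. Some loss is plausible, but that much is less likely than the known subset difference.

You could conclude that the recovered intraepithelial T cells make IL-2 much less often than node T cells under this stimulation. The direction is probably real, but the sixfold figure may include handling effects, and it says little about lamina propria cells or suppression by the gut. To go further, compare matched subsets and carry congenically marked node cells through the gut preparation from the shake onward.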